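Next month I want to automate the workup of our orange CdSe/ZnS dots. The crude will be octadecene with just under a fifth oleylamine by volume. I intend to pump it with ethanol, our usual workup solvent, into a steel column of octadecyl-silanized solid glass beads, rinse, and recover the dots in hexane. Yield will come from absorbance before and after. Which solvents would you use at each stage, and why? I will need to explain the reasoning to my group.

The detail that stands out is ethanol at the loading stage. It precipitates dots for a centrifuge, but you can't assume that precipitated dots will stick. Its agglomerates don't adhere to flat slides, and it leaves less oil on loose beads. That evidence is purely visual, and whether ethanol loading works in a column is unresolved.

Methanol loading does retain the dots, and it leaves the oil as a separate phase. The reason for capture is less certain than the result. Oil carrying the dots may wet the beads, but the bed and frits might also trap material. Ethanol's value comes later, because it mixes better with oil and ligands and so extracts more per volume.

Condition and load with methanol, wash with 2 elution volumes of methanol and 0.5 of ethanol, and elute with hexane. One elution volume clears 99.5% of a dye pulse. That wash order works, though it isn't known to be necessary.

Try a small column first, comparing dilution-corrected first-exciton absorbance times volume in feed, waste and product. If the dots stay on, automate with methanol loading.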